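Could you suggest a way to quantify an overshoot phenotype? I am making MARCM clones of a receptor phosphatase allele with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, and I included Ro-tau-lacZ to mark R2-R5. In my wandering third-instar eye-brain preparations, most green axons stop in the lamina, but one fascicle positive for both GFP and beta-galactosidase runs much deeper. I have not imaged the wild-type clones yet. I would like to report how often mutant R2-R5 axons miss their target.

That fascicle is probably Bolwig's nerve, the larval optic nerve. It expresses GFP in this system despite Tub-Gal80, and Ro-tau-lacZ labels it too, so double labeling does not establish mistargeting. Scoring it would give every hemisphere a false overshoot.

Start by imaging larvae of the complete genotype that were never heat shocked. Expect a single green bundle through the stalk, with no labeled retinal growth cones. The evidence for this pattern is limited and qualitative, so this also confirms it in your stocks.

Next, locate the nerve in each experimental stack and leave it out of all counts. It comes from near the mouth hooks, crosses the eye-antennal disc without having cell bodies there, and ends in the larval optic neuropil.

Score only axons that you can follow back to green cell bodies in the disc, which requires sparse clones and images covering disc, stalk and lobe. Among those that are lacZ-positive, calculate the fraction passing the lamina. Treat your wild-type clones identically, since a few R2-R5 axons near the nerve normally reach the medulla.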